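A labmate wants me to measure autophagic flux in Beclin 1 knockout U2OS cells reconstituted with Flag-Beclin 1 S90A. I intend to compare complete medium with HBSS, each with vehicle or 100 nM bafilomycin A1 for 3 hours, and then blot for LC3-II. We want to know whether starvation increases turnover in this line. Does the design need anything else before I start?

With wild-type Flag-Beclin 1, I'd remember that this bafilomycin treatment induces S90 phosphorylation in fed U2OS cells, making them a poor reference for starvation signaling. But the only Beclin 1 in this line has alanine at position 90, and alanine can't be phosphorylated. There is no drug-induced S90 signal to control for. I'll run the four conditions as planned, normalize LC3-II to a loading control, subtract vehicle from bafilomycin in each medium, and compare the two differences to see whether starvation increases turnover.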